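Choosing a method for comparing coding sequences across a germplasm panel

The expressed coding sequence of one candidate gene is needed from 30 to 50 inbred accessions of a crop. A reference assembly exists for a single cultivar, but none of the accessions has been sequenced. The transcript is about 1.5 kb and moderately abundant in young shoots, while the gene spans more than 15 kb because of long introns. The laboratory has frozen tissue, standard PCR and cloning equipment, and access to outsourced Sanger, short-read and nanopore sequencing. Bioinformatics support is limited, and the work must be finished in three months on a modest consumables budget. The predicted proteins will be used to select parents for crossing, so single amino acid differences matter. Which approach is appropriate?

The best fit is RT-PCR of the whole coding sequence, followed by direct Sanger sequencing of the products. Inbred accessions should usually give single, readable sequences, cDNA avoids the long introns, and sequencing uncloned product averages out polymerase errors. The work should take six to eight weeks and needs only a trace viewer and an aligner.

1. Check the reference for close paralogues and extra first exons far upstream. Design two gene-specific primer pairs in the UTRs, with non-overlapping forward primers, one near the start codon and one farther upstream. Test them on the reference cultivar and a few diverse accessions.
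2. Extract RNA from young shoots, ideally one plant per accession, treat with DNase, and reverse transcribe about 1 µg with oligo(dT).
3. Amplify with a proofreading polymerase for about 30 cycles, and check the band sizes. Use each forward primer separately with a common reverse primer on every accession. Duplicated first exons with different UTRs can amplify so unequally that one clean trace hides a second coding sequence, although how often is unknown.
4. Submit cleaned products in plates with both end primers and two internal primers. This comes to 240 to 400 reads, with extra reads wherever coverage is weak.
5. Align and translate the sequences, inspect every variant in the traces, and group the accessions by haplotype. Where an accession's two products disagree, sequence the genomic locus, including upstream, to assign each to a copy or allele.
6. Confirm each prospective parent from an independent extraction, preferably from the plant to be crossed, since sample swaps and seed mixtures are the main remaining risks.

Mixed traces suggest residual heterozygosity, a duplicated gene or exon, or alternative splicing, and only those samples need cloning, at about twelve colonies per reaction. Accessions that fail to amplify should be retried with the second reverse primer and then examined by genomic exon PCR, because they may carry valuable null alleles.

Nanopore sequencing of the same amplicons is a good alternative if the provider returns a consensus for each sample at a competitive price. It becomes preferable when mixed products are common or more genes are added, although apparent indels in homopolymers need Sanger confirmation. Genomic exon sequencing is better if the RNA is degraded and the exons are few. RNA-seq justifies its cost and analysis only if many other genes are also of interest.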